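Dear student,

A scoop of dairy lactoferrin powder can hold back yeast at a far lower dose than the pure, intact protein, although the two bind iron about equally well. The powder probably owes its strength to protein fragments, which you would never learn about from its iron content.

The blood protein alpha-1-antitrypsin is just as uneven. Medium from blood cells treated with one commercial preparation damps an inflammatory signal, while another preparation, matched in concentration and buffer, does little. Purification probably leaves a reactive thiol free in only one of them. In both cases, the figure used to match the products misses what matters. Now to your project.

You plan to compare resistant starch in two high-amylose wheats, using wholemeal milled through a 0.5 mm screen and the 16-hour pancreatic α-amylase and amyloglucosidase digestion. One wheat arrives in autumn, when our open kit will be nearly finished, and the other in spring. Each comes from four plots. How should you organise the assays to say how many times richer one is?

Your comparison will straddle two purchases of a biological extract. A manufacturer standardises one property of such material and lets others wander, so a difference between bottles can pass for a difference between samples. Here the labelled amylase activity offers the same false comfort as iron binding or protein concentration, and you could credit a wheat with the enzyme's doing.

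Changing only the α-amylase lot can double the reading for wheat wholemeal, while kit controls and purified starch barely move. Something in the flour may hinder certain lots, but that is unproven. You have no fragment or thiol to measure, and the label won't tell you which lot reads higher, so the flours themselves must be your test.

Store the autumn grain, reserve enough of one recorded lot, and assay all eight plots together on a dry-weight basis. Put normal and high-amylose reference wholemeals in every run. Then repeat with a second lot, because the shift differs between flours, and even a side-by-side advantage of nearly twofold can all but vanish. If the ratios disagree, report both and claim only what both support.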